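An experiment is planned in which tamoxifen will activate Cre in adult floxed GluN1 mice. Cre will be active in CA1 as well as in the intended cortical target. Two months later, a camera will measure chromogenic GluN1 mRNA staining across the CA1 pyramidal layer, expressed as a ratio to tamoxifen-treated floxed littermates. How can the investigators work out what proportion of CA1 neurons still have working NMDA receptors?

Start with what the camera receives. Regional darkness combines many cells and depends on transcript abundance, color development and cell overlap. The desired quantity is a proportion of cells with working receptors. Converting one into the other would require signal to track that proportion.

That assumption can fail. Adult CA1 in one line, with one probe, stains close to normal while approximately half its pyramidal neurons lack detectable spontaneous NMDA currents. Masking of deleted cells by expressing neighbors is one untested explanation. An inducible design needs its own count.

A count requires one observation per cell, which is why recording is advised, even though it lacks validation against an independent single-cell deletion assay.

1. Remove age and observer differences by recording blind, two months after induction, from each relevant layer in several mutants and treated floxed littermates.
2. Magnesium blocks NMDA channels at negative voltages, so omit it. Clamp at −77 mV with 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288.
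3. Spontaneous events include AMPA currents, so add 20 µM NBQX to clearly active cells. Total silence scores negative. Persisting slow events abolished by 50 µM D-AP5 score positive.
4. Silence could reflect poor detection, so evoke currents in negatives and controls, with and without NBQX, before D-AP5. An AMPA response without the control NMDA response supports loss, while a clear NMDA response shows missed receptors. If many controls are negative, use evoked currents throughout.
5. With k negatives among n scored cells, estimate f = k/n. Calculate a confidence interval that allows for cells sharing an animal.

The proportion with detectable currents is 1 − f, though those currents may be reduced. When nearly all cells are positive, report the upper limit on f. When controls are positive and f is substantial, report it with its interval and do not treat CA1 as spared.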